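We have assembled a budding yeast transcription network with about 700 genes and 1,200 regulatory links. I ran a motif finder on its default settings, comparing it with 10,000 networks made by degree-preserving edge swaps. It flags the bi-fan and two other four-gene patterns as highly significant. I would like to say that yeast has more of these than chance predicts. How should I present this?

Most people quote the p-values from that single run, but these may change by orders of magnitude with another seed. Each swapped network descends from the last, so even 10,000 can cover too narrow a range and inflate significance.

1. Check whether the finder tests counts or concentrations, meaning shares of all connected four-gene subgraphs. Swapping changes that total too, so the verdicts can be opposite. Your claim needs counts, though you should compute both.
2. Above all, run at least four differently seeded chains, saving every network's counts. Compare their histograms, means, standard deviations and verdicts.
3. If they differ, add swaps before and between samples and repeat. If they still differ, call significance unresolved.
4. Calculate p = (b + 1)/(N + 1), where b of the N networks reach your count, and multiply by the number of patterns screened.
5. Correlate the three patterns across the random networks, since they may be one finding.

Present the statistic, settings, fold enrichment and range of p across runs. Until then, these are candidate motifs.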